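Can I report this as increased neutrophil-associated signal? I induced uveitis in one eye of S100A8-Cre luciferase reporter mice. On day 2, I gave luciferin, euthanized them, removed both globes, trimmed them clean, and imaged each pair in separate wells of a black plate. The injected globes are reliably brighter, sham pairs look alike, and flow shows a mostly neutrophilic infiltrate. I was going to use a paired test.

Rejecting these data because of the driver would discard a sound result. S100A8-Cre can fail to distinguish inflamed from healthy eyes in intact mice, where light from neighboring tissue may obscure the difference. That is when LysM-Cre is preferable. You imaged trimmed globes, so the neighboring tissue was gone.

Go ahead with your paired test, using equal regions of interest and subtracting an empty-well reading. Report increased ex vivo reporter signal in the inflamed eyes, and cite your flow data as support for attributing it mainly to neutrophils.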